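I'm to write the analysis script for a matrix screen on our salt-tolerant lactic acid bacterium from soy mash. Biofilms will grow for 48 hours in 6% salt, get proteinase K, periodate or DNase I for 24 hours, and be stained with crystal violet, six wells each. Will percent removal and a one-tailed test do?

Both assume that the signal can only fall, yet these reagents alter the surfaces that hold the dye. A stain reports the amount of material times its uptake, so damaged material can read higher without there being more of it. If digested cells stay attached and stain more deeply, my script would call a real change "no effect".

In this kind of bacterium, protease and periodate can both raise staining, possibly by loosening cells without detaching them. DNase may give the only drop, since DNA can still be the scaffold at two days and the enzyme can work in salty spent medium.

So I'll subtract each condition's cell-free blank, divide treated by its complete buffer control, and test in both directions, with no cap at one. I'll ask for photographs before the dye is dissolved, and have the script flag increases for checking against attached cell counts.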